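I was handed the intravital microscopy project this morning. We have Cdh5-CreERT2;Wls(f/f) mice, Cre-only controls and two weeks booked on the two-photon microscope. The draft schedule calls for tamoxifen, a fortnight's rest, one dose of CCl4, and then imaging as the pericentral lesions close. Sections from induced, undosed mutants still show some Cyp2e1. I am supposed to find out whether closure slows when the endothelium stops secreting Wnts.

Will I have any lesions to film? Deleting Wls that early can leave the liver visibly undamaged, even with Cyp2e1 still staining, and I could mistake that for fast closure. I cannot assume protection either, because the evidence is thin and other zonation mutants are partly or fully injured. I need ALT/AST and histology for each genotype.

I will reverse the order in both groups, giving CCl4 on day 0 and three daily tamoxifen doses afterwards. Only if day 2 enzymes and early necrosis are comparable will I compare closure rates.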